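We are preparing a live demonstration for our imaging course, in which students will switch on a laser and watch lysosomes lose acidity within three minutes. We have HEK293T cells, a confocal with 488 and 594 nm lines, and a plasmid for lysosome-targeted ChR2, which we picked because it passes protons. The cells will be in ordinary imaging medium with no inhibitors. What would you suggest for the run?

Swap the plasmid for lysosome-targeted NpHR3.0. With V-ATPase running, ChR2 makes HEK293T lysosomes more acidic within minutes despite passing protons, so your students would see the reverse of your promise. Blocking V-ATPase with bafilomycin A1 removes that acidification, but NpHR3.0 gives you a rise without any drug.

Cotransfect the mCherry-tagged chloride pump with lysosomal pHluorin. Drive it at 594 nm and image at 488 nm, expecting the puncta to brighten over one to three minutes. Show tag-only cells under exactly the same light, and use the difference as your demonstration.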